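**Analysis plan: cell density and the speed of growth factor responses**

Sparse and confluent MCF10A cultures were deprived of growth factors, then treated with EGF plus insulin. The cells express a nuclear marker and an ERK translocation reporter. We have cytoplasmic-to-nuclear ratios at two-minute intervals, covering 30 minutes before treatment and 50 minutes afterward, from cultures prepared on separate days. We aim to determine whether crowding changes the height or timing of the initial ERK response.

**Choice of window.** Early measurements are a concern when Akt is inferred from a FOXO1-based reporter in starved cells given these growth factors. That sensor needs about an hour to become specific, rises transiently even under Akt inhibition, and calls for a later, inhibitor-validated window. Our cells carry an ERK reporter, which has no comparable delay in specificity in this setting. We will therefore analyze the initial response directly and retain the full recording.

**Outcomes.** Each cell's baseline will be its median ratio across the 30 pretreatment minutes. Amplitude will be the maximum post-treatment ratio minus that baseline. Rise time will be the interval from treatment to the first crossing of half that amplitude, interpolated between frames. Cells whose changes stay within baseline noise will contribute an amplitude but no rise time. Tracks with mitosis or segmentation failures will be excluded.

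**Comparison.** We will calculate the median of each outcome for each density on each day. We will report paired differences between densities with confidence intervals, treating days as the independent replicates.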